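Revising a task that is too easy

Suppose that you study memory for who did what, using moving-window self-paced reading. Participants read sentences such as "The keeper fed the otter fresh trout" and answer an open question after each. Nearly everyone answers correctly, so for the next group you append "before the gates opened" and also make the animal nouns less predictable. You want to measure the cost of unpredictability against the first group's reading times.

The first group cannot provide that baseline. Although the new clause follows the animal noun, it can change how quickly that noun is read. Expect shared words to take roughly a quarter less time in the extended sentences, even as recall becomes harder. This could conceal or reverse the predictability effect. Losing sentence-final wrap-up explains little of the acceleration, which reaches earlier words too.

Collect predictable and unpredictable versions at the same total length, with identical trial counts, fillers and probe proportions.

To measure the contribution of length, randomly assign short and long versions of otherwise identical items. For their shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), adding the random slopes that the data support. Use standardized trial numbers, with −0.5 for short and +0.5 for long. The length coefficient b gives a percentage change of 100 × (exp(b) − 1). Check that it persists without formerly final words such as "trout."

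Readers may allot less time per word when they see a longer mask, but this explanation is untested. The magnitude rests on incidental evidence and should not be assumed for eye-tracking or mixed-length lists.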